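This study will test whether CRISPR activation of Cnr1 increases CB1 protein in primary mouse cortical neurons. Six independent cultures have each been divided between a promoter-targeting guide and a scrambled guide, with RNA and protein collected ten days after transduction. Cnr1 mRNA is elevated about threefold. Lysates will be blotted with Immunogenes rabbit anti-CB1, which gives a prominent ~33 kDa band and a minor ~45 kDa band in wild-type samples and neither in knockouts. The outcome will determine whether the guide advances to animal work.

**Primary outcome.** The primary outcome, fixed before imaging, will be the fold change of the ~45 kDa band. We anticipate a rise of roughly two- to fivefold in this band and little or none at ~33 kDa. Absence from knockouts demonstrates that both bands depend on Cnr1, but does not establish that both follow increased transcription.

Neither the prominent band nor the combined signal will decide whether the guide advances. When a responsive band supplies a fraction f of the control signal and rises F-fold, the total changes by 1 + f(F − 1). A fourfold rise in a band supplying one tenth of the signal would appear as only 1.3-fold, and we could discard a working guide.

**Acquisition.** A lysate dilution series will define the linear range of each band. We will use separate exposures if one cannot accommodate both, since saturation could make the prominent band appear constant.

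**Calculation.** Each band will be background-corrected, normalized to total lane protein, and divided by the mean normalized value of the same band in scrambled controls. Comparisons will be paired by culture. Both bands will be reported with confidence intervals, whether or not they change.

**Corroboration.** Protein and mRNA will be compared for direction only, because their increases need not be proportional. The same lysates will be probed with a second antibody, such as Cayman anti-CB1. The guide will advance if the ~45 kDa band increases and the second antibody agrees. Disagreement will prompt a functional assay of agonist-induced synaptic suppression.

**Limits.** Evidence for the selective response is narrow, and findings differ among laboratories. We will therefore check whether it holds across our own cultures, and confirm any different pattern in fresh samples. Bands will be labeled by apparent mass because their molecular identities are unresolved.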